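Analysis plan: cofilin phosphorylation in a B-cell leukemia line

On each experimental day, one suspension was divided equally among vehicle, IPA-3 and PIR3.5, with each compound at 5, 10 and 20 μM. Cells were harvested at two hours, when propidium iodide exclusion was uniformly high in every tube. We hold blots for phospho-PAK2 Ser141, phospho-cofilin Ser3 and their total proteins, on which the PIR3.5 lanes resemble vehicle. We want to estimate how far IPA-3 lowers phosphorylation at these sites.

An inactive isomer is a fair reference only where it causes no substantial harm of its own. PIR3.5 can fail that requirement in certain lines, notably HL-60 over two days, where it can be much more lethal than IPA-3. In our line at harvest, it left viability and the blots at vehicle levels. We will therefore use it as an ordinary negative control.

For every lane, we will divide the phosphoprotein signal by its total protein and normalize to that day's vehicle. Log ratios will be analyzed by treatment, with day as a blocking factor. At each dose we will report IPA-3 relative to vehicle and to PIR3.5, as fold changes with 95% confidence intervals. All tubes shared one suspension and density, so no adjustment for accumulation between cultures is needed.

A decrease confined to IPA-3 will be read as consistent with PAK inhibition and as arguing against a redox effect shared by the isomers. The conclusion will cover signaling in this line at two hours.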